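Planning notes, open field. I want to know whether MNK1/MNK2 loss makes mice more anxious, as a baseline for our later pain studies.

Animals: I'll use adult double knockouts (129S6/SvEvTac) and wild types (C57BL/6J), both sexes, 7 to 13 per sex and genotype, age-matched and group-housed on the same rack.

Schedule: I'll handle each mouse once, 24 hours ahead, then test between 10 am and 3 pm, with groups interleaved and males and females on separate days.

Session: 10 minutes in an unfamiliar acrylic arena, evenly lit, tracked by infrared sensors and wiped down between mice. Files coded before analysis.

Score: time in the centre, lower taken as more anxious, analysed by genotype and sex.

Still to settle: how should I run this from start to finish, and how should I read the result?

The two groups differ in strain as well as in MNK status. Mice of the 129S6 strain typically explore much less and spend less time in the centre than C57BL/6J mice. That difference could equal or exceed any knockout effect, and neither interleaving nor adjusting for distance travelled can separate the two.

The wipe-down can leave an aversive smell, and alcohol can craze acrylic, potentially disturbing the infrared beams. With a compatible cleaner, full drying and interleaved groups, these effects should be small and shared.

As planned, the knockouts will probably show less centre time even if MNK loss does nothing, so the result cannot be attributed to the genes. The controls need changing first. Littermates from double-heterozygote crosses are best, although each double homozygote makes up only one pup in sixteen. Wild-type 129S6/SvEvTac mice raised in the same facility are a practical alternative. The planned schedule can then stand, with 30 to 60 minutes of room acclimation, fixed dim lighting and a consistent release point. Distance and immobility should be recorded alongside centre time. Lower centre time with normal locomotion, against matched controls, would support increased anxiety-like behaviour. The pain studies will need the same controls.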